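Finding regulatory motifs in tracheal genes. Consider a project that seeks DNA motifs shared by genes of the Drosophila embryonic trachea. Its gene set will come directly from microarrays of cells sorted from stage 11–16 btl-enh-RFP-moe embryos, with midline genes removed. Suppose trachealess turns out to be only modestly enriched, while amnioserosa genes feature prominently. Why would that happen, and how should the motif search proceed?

This reporter yields a mixed population on sorting. Trachealess rises roughly twofold, and midline and amnioserosa transcripts are prominent. Removing midline genes leaves the other contributions in place, so a motif found in the remainder could belong to another tissue's program.

The cause is unsettled. The reporter is detectable in amnioserosa, lateral ectoderm and endoderm, and the sorter may collect those cells. Carryover of unlabelled or autofluorescent cells could produce much the same profile.

The sample must therefore be addressed before the search. Try a label more restricted to trachea, draw a stricter gate using reporter-free cells as background, and reject aggregates. Because the improvement cannot be predicted, test it in small replicated sorts. Assay sorted and unsorted cells by qPCR for specific tracheal, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm markers, all clearly detectable in the starting suspension. This exposes impurity but does not distinguish between its explanations.

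Accept a preparation when tracheal markers increase sharply and everything else but midline is almost absent. Derive the gene set from that preparation, control for midline, and then search for motifs.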